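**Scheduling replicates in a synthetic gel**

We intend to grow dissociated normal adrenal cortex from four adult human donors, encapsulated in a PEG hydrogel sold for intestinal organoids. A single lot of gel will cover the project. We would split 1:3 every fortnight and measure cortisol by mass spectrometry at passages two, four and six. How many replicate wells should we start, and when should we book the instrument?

**Best answer**

Batch variation is the usual worry with gels, but your single lot removes it.

I would look instead at the assumption that cells held apart will multiply on schedule. Encapsulation favours populations in which a lone stem cell can generate an organoid. Populations that have to aggregate first are probably hampered by it, and a timetable copied from the former can leave you with empty wells.

Adult human adrenocortical cells belong to the latter group. In Matrigel they grow adherently, and passaging loses most of them. Your PEG gel may behave differently, so this is only a suspicion, but if it does the same, you will have far fewer replicates than you booked for. Separately, these cells slow sharply after passage three even in suspension, so don't count on your two later time points.

Base the schedule on matrix-free suspension, where the cells assemble themselves and expand. Seed about 30,000 per well in 24-well plates coated for two hours with 1.6% Pluronic F-127 and washed twice with PBS. Put a spare aliquot in your gel, and compare recovery after passaging before committing more to it. For each donor, divide cells recovered by cells seeded and let that set the split ratio and booking dates. Start as many wells as the digest allows, and take all measurements by passage three.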